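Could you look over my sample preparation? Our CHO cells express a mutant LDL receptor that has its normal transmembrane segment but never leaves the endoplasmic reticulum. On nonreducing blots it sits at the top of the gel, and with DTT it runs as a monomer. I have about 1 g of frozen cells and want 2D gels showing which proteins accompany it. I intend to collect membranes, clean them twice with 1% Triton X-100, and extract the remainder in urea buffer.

Cleaning with Triton is standard for inclusion bodies, but it can turn membrane-anchored, disulfide-linked aggregates into larger ones that resist focusing buffer. Your receptor could end up in the pellet you discard, so leave those washes out.

Break the cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Remove debris at just 800 × g for 5 minutes, then collect membranes at 16,000 × g for 45 minutes at 4°C. Take the drained pellet straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After an hour of mixing at room temperature, repeat the long spin at 20°C. Add ampholytes to 0.5% to the supernatant and focus.

The evidence for this precaution is limited and comes from yeast, so check it in CHO cells with one Triton-washed aliquot alongside. Boil each final pellet in 4% SDS with DTT and immunoblot equal proportions of pellet and supernatant. If washing shifts receptor into the pellet, it is costing you sample.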